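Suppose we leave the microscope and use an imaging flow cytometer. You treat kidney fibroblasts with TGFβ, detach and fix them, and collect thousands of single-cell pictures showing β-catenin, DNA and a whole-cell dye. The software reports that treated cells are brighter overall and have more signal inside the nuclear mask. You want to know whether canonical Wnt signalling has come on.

Notice that the entire cell got brighter. TGFβ can raise β-catenin everywhere, nucleus included, without starting Wnt transcription. So, in each picture, take the nuclear and cytoplasmic means, subtract their secondary-only backgrounds, and divide the first by the second. Compare that ratio with vehicle across independent experiments. A real activator, such as APC knockdown, should push it up, while mere accumulation leaves it flat or slightly lower. Both give you bright nuclei. Not every lab sees the same response to TGFβ, so test your reading against AXIN2 expression.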